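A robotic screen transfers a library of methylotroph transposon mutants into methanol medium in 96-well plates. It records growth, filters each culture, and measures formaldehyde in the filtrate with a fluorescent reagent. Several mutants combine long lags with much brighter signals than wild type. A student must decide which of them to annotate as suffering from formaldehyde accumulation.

**1. Do a bright filtrate and a long lag justify the annotation?**

They do not. Filtrate reveals what left the cells. A slow mutant may release severalfold more formaldehyde than wild type while keeping an ordinary internal concentration and full viability.

**2. How should the hits be followed up?**

Regrow each beside wild type in flasks at OD600 near 0.2, because a lagging microwell holds too few cells. Throughout the lag, at intervals of two to three hours, count colonies and pellet 5 mL. Remove every drop of medium, bead-beat in a small measured volume, and quantify formaldehyde in the clarified lysate by the Purpald assay. Scale to cell volume: if cells totaling 1 µL were resuspended to 200 µL, multiply the lysate concentration by 200.

**3. Which outcome would support the annotation?**

Internal formaldehyde should exceed wild type's own transient spike as viability falls. Normal pools and survival, with abundant formaldehyde and formate outside, suggest lost carbon instead. Both readings are correlational and based on few mutants, so annotations should remain provisional and every run needs its own wild type.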